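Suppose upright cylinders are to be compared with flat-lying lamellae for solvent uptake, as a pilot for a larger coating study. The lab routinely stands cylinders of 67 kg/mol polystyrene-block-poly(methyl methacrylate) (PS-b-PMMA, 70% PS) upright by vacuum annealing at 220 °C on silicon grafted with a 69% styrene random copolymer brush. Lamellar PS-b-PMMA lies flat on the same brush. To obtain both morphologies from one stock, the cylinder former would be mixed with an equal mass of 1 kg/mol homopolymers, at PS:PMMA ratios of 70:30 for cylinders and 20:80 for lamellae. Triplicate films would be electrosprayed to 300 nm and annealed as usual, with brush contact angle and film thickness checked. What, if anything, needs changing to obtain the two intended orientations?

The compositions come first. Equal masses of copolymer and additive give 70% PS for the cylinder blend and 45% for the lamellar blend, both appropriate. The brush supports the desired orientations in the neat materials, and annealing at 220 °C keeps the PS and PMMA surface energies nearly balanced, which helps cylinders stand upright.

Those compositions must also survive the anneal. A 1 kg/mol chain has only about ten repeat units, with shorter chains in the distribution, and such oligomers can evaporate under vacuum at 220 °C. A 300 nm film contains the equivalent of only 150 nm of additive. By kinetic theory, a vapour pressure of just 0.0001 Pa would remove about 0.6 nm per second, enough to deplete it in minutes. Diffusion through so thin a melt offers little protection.

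That pressure is only illustrative, however, and comparing thickness before and after annealing will show whether any loss matters.

The larger issue is whether a brush calibrated on neat copolymer directs these blends in the same way. Half of each film consists of molecules rich in chain ends, which tend to favour a hard wall. The brush may therefore touch mostly homopolymer, and its contact angle would be correct whichever way the domains then turned.

First principles go no further than making both orientations uncertain. The direction is suggested only by measurements on such blends: on this kind of brush, cylinders usually lie down, while lamellae largely stand up, sometimes through the whole film and sometimes with mixed orientation. One suggested explanation is that flat cylinders let PS cover the styrene-rich brush, while upright lamellae give both homopolymers access to it. Few conditions have been explored, so no replacement brush can be named with confidence.

The assumption that this brush will serve both films is therefore what must change. Screen each actual blend at 300 nm on several brushes of differing styrene content, and determine orientation by cross-sectional microscopy. Prepare the uptake films once a surface has been found for upright cylinders and one for flat lamellae.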